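An endpoint that suits vigorous cases turns lateness into apparent failure. I have two examples from my reading.

*Toxoplasma* survival is counted from holes that the parasites clear in a cell layer. Certain repair mutants survive the drug atovaquone but grow so slowly that the wells look empty at one week. Holes appear by about day twelve.

Cancer cells given an inhibitor of the enzyme MTAP can also mislead. Some lines grow normally at day six, when a sensitive line is already suffering, but succumb by day twelve. Possibly they buy time by making more enzyme.

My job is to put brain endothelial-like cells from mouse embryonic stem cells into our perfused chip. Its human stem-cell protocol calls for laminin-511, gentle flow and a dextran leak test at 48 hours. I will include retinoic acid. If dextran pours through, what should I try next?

That test is timed for someone else's cells. A leaky channel could be my empty well, and I might scrap a workable chip.

On static inserts these cells need a week, rising from about 140 Ω·cm² on day 3 to 350–400. Flow could change that, so for the chip I have only a suspicion. I'll renew the medium daily with 10 µM retinoic acid, and use collagen IV/fibronectin, which on inserts gives over double the resistance of laminin-511. Then I'll repeat the leak test through day 11, looking for a plateau around days 5–10, and schedule experiments there.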